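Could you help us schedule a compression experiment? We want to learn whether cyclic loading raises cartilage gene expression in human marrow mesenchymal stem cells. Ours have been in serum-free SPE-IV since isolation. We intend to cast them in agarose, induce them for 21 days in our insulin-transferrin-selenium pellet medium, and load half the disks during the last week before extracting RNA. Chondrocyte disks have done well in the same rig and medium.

Your RNA will come from whichever cells survive induction. In agarose, pellet medium can leave serum-free-expanded marrow cells dying by day 10, although chondrocytes remain healthy, so you could end up loading largely dead disks.

Supplement both loaded and resting groups with 5% SPE-IV from embedding through harvest. This supports survival without preventing chondrogenesis. Because that dose has had little testing, also culture a few disks without it, and compare undigested gels by live/dead staining around day 10. Start compression only after confirming that the supplemented cells are alive.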